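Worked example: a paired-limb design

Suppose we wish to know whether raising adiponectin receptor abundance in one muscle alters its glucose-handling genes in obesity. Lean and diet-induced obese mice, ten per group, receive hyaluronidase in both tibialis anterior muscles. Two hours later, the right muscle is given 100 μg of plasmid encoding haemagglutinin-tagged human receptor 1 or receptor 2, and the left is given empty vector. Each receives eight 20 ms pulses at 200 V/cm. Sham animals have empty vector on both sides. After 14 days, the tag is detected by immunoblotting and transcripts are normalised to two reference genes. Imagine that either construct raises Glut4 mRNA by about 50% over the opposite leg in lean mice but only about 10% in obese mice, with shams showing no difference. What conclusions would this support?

Both legs share circulating adiponectin, insulin, hyaluronidase and pulse injury, so a difference between them reflects the receptor construct. The shams exclude a built-in difference between right and left.

Might the human receptor alter expression of the mouse's own two receptors? Any change caused by electrotransfer itself occurs in both legs and cancels. Any change caused by the added receptor is part of its effect. To erase the intended increase, the loss of native receptors would have to match the gain, which is unlikely because plasmid expression in transfected fibres usually far exceeds native expression.

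We therefore calculate each animal's right-to-left ratio and compare those ratios directly between lean and obese groups, using the tag blots to confirm similar expression. Given that, and a difference exceeding the scatter between animals, adding either receptor raises Glut4 mRNA locally, and obesity blunts the response from about 1.5-fold to about 1.1-fold.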